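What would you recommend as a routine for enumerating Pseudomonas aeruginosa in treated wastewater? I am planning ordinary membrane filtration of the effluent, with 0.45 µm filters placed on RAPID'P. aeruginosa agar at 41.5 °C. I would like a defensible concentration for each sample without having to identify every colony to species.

Filtering effluent deposits a mixed community on the membrane, and some of its other members form coloured colonies alongside P. aeruginosa. They make up about a third of the blue, green and brown growth, so appearance alone gives you many false positives. Most of these intruders fail when streaked straight onto the same agar, while very few true colonies do.

Give your filters 21 ± 3 hours at 41.5 ± 1 °C. Take all blue, green and brown colonies, including those with just a tinge of brown, because that is how most P. aeruginosa from effluent appear. Streak them on fresh RAPID'P. aeruginosa plates, up to eight on each, and repeat the incubation.

About one pick in four will not come back. Excluding these brings false positives down to around a tenth, at the cost of a day. Anything destined for the freezer still needs identification. For the routine result, multiply the number of growing streaks by 100, divide by the millilitres filtered, and report that per 100 mL.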